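Read hastily, the growth of unfed tadpoles in clean water seems to come entirely from yolk. But their guts can fill anyway, possibly with microbes or debris, so some of the gain may come from meals that nobody served.

Biochemists can be similarly misled when a binding protein fails to become more heat-stable on receiving its true ligand. It probably carries ligand already, picked up in the cells that made it. Both experiments treat something withheld as something absent.

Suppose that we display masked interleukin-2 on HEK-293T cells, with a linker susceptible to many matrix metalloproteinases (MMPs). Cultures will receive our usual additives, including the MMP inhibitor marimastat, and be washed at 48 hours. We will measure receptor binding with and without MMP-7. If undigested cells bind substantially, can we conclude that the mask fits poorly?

Here too, a living system could provide what we withhold, leaving the control partly treated. Cellular proteases would be the unserved meal, and precut protein the occupied binding site. A sound mask would look leaky.

HEK-293T expresses MMP-2, -11, -15, -16 and -17, enough for almost complete activation. Marimastat lowers this but leaves a remainder, so its presence doesn't acquit the cells. Experience is mixed across laboratories, so test a length-matched linker cut by 3C, which these cells lack. If that also leaks, improve the mask. If it stays silent, suspect host cleavage. Ligand can be dialysed away, but a cut cannot be undone, so prevent it by using cells lacking all five genes.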